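When a response needs only part of the available activity, much of that activity can disappear unseen.

Prostate cancer cells on an androgen receptor blocker assemble RNA-protein granules under stress, and do so more slowly if the receptor is knocked down. Strong stress erases the difference, probably by making the receptor's help unnecessary. Gentle stress, sampled early, preserves it.

Bloodstream trypanosomes keep dividing with a small fraction of their mitochondrial ATPase. They become much more sensitive, however, to a drug that restricts its fuel, possibly because the few enzymes left cannot cope. Both defects emerge once the cells' margin is narrowed.

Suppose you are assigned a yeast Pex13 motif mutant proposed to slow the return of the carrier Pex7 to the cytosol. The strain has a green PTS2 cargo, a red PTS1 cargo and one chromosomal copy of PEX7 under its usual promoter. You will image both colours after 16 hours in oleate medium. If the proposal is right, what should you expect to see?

This assay records completed deliveries, which need not fall while there is capacity in hand. Native Pex7 resembles both the overpowering stress and the excess ATPase, since import survives a roughly tenfold reduction. Both colours may well look normal, and you could reject a correct proposal. Restrict the carrier before deciding, and examine it directly.

1. Insert a tetracycline-responsive riboswitch just upstream of the PEX7 start codon in mutant and wild type.
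2. Induce both for 16 hours at 30°C with 250 µM tetracycline, alongside identically treated native-expression strains.
3. Blot for a similar tenfold reduction. Weaken the repression if wild-type import fails.
4. Measure organelle-to-cytosol ratios. A masked defect should lower green in the depleted mutant and spare red.
5. At native expression, clear lysates at 2,000g and pellet organelles at 20,000g. A higher pellet share of Pex7 in the mutant suggests failed return.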